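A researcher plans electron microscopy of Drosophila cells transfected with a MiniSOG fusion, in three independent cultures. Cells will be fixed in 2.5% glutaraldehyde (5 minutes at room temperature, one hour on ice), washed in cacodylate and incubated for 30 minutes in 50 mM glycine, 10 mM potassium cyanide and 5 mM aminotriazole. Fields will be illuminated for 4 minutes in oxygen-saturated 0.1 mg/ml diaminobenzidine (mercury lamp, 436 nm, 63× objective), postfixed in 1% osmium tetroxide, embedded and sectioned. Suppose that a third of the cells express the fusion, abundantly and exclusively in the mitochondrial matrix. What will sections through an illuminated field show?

MiniSOG remains photoactive after glutaraldehyde fixation, and its flavin absorbs well at 436 nm. The singlet oxygen it generates polymerizes nearby diaminobenzidine into an insoluble deposit that binds osmium.

Mitochondria can also oxidize diaminobenzidine through cytochrome c oxidase, which might seem to threaten staining in every cell. However, strong fixation and cyanide suppress that activity, while aminotriazole inhibits catalase and glycine quenches residual aldehydes. A few minutes in dilute diaminobenzidine should produce little background compared with an abundant, intensely illuminated photosensitizer. These blockers do not disable MiniSOG, whose reaction needs no haem.

Sections should therefore show electron-dense mitochondria in roughly a third of the cells in the illuminated field. The deposit will fill the matrix, leaving the spaces within the cristae and between the two membranes comparatively pale. The cytosol and nuclei, and the mitochondria of non-expressing neighbours, will show only ordinary osmium contrast.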